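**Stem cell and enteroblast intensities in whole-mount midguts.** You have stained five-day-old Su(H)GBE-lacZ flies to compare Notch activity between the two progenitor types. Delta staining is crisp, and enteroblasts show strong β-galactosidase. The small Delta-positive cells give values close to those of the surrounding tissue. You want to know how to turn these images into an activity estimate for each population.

**Cause.** Your staining is probably fine. This synthetic reporter responds to strong signalling in enteroblasts but misses the low activity normally present in stem cells. Reporting their values as zero would understate it, and longer exposures are unlikely to help.

**Remedy.** Repeat the experiment with E(spl)mβ-lacZ, which generally gives dim stem cells and much brighter enteroblasts. If you cannot obtain it, validate an mα or m3 readout. Avoid substituting m8, which also oscillates in stem cells independently of Notch.

1. Set up the new reporter with and without Notch RNAi, plus flies with no reporter. Control the RNAi with esg-Gal4 or Dl-Gal4 and temperature-sensitive Gal80.
2. Take every group from 18°C to 29°C as adults, for no more than a week. Give all reporter groups the same copy number.
3. Stain DNA, Delta and β-galactosidase. Recognise stem cells by small size and Delta, and enteroblasts as neighbouring progenitors without Delta, preferably using esg-driven GFP. Stop using lacZ as the enteroblast marker.
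4. Adjust imaging until stem cells separate from the no-reporter sample. Capture saturated enteroblasts again at a lower, cross-calibrated setting.
5. Shrink three-dimensional cell masks inward, measure their means, and subtract the median for equivalent no-reporter cells.
6. Graph the full distributions with the controls, applying no positivity cutoff.

**Confirmation.** The fix has worked when normal stem cells sit above background and Notch-depleted ones fall back towards it. Depletion produces stem-like clusters without bright enteroblasts, so also look for signal in normal stem cells that have no bright neighbour. This excludes borrowed light as the explanation.

**Limits.** The supporting evidence is qualitative, so test this workflow on your own stacks. Intensities reflect accumulated transcription and do not establish an activity ratio. Keep the old stock for identifying enteroblasts or detecting strong ectopic activation.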